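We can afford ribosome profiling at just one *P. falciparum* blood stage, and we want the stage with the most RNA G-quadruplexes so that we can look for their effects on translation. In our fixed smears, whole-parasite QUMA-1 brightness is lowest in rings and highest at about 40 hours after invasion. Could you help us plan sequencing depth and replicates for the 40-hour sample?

Check the choice of stage before budgeting, because your brightest parasites also hold the most DNA. QUMA-1 seems less RNA-selective here than in human cells, with much of its signal nuclear and DNase-sensitive, although the evidence is only qualitative. At each stage, incubate permeabilised smears with buffer, DNase, or RNases A and T1 for one hour at 37°C. Then stain, including DAPI to verify DNA loss. Rank the stages again on RNase-sensitive, DNase-resistant fluorescence, which represents candidate RNA quadruplexes. We can design the sequencing once you know whether 40 hours still leads.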